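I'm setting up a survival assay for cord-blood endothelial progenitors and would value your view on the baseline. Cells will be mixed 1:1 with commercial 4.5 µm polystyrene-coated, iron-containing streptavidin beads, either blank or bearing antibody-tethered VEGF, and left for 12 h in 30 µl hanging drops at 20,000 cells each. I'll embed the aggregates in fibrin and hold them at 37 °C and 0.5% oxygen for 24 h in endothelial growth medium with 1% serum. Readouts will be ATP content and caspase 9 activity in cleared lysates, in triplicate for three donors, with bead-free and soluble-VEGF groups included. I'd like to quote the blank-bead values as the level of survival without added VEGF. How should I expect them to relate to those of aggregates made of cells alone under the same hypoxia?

Blank beads can stand in for cells alone provided they change neither the aggregate's physiology nor the assay signal. One possibility is that they loosen the aggregate and improve oxygen access, which matters when 20,000 cells sit at 0.5% oxygen. A 4.5 µm bead occupies about 48 femtolitres, against roughly 1,000 to 2,000 for a cell. One bead per cell therefore adds only about 2 to 5% to the volume and 1 to 2% to the diameter. That is too little to change diffusion distances or cell contacts substantially.

The iron is another consideration, since free iron could promote oxidative damage or alter hypoxic signalling, and endothelial cells can engulf particles of this size. However, it is present as oxide enclosed in polymer. Appreciable toxicity would require damaged coatings or substantial dissolution within 36 hours, which is unlikely at this dose. The beads should be washed free of storage preservative, as usual.

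Finally, dark beads can absorb light and depress luminescence or fluorescence readings. Here the lysates are cleared, so the beads are removed before measurement, and their small surface area is unlikely to adsorb a meaningful fraction of the ATP or caspase.

Blank-bead aggregates should thus give about the same ATP content and caspase 9 activity as aggregates of cells alone, with both showing the stress of hypoxia and low serum. Any bead effect is likely to be smaller than the variation between donors, and the planned bead-free group will confirm this directly. The blank-bead values are a reasonable baseline and the best-matched comparator for tethered VEGF. They can be quoted as survival without added VEGF, provided any VEGF supplement supplied with the growth medium is left out.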